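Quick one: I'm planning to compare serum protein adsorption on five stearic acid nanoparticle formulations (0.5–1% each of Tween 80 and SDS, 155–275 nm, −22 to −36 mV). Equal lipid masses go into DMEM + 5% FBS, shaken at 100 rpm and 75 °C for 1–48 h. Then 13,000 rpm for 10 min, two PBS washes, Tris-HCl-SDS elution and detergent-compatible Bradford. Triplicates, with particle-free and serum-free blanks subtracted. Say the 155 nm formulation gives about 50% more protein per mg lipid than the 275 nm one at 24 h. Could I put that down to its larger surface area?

Let's start with the geometry. At equal mass, area scales inversely with diameter, so we expect 275/155, or about 1.8 times as much surface on the smaller particles. A 50% protein excess would look like a reasonable fit, provided those particles still exist during incubation.

But stearic acid melts at about 69 °C, and often lower in surfactant-coated nanoparticles. At 75 °C we have molten droplets, shaken for hours in salty medium. They can coalesce, exchange surfactant and form calcium or magnesium soaps, then recrystallise on cooling. Modest clumping might leave the area ranking intact, but melting removes our reason to trust the starting diameters, and each surfactant mixture will respond differently.

Serum changes too. Albumin and many other proteins unfold and aggregate at this temperature, and those aggregates can pellet and read as adsorbed protein. Would our particle-free blank cancel that? Only if aggregation were the same with and without particles. Fatty acid and SDS bind albumin and alter its heat stability, while Tween 80 can suppress aggregation, so each formulation has its own background. With roughly 2 mg/ml of serum protein available, precipitating even a few percent could rival the adsorbed amount.

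We also need to know how much lipid we recover. Stearic acid is close to water in density, so a ten-minute spin may leave much of it suspended or floating. Dividing by input lipid would then turn recovery differences into apparent binding differences.

So we couldn't attribute the 50% to surface area. It would more likely reflect formulation-dependent capture of heat-denatured protein by melted and resolidified lipid. Let's incubate at 37 °C, check sizes in the medium over time, validate the separation and normalise to recovered lipid. To isolate area, we should then compare different sizes at matched surfactant composition.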